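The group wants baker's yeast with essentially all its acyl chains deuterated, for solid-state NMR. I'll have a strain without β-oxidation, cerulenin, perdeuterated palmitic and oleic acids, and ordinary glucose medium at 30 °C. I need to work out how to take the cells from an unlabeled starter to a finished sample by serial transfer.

I'll be growing out an old stock while a drug holds back its resupply. Transfer ratios predict the outcome only if that hold is instant and total. Any leak leaves more behind than they indicate.

Yeast making a few chains from glucose would thus give me less labeling than I claimed. Bacillus subtilis under cerulenin can need five to eight 1:20 passages to adapt and lose its native chains, against two on paper, possibly through such a leak. For yeast this is only a suspicion, and I can't borrow the number.

I'll first find a cerulenin dose that stops growth yet permits rescue by the two acids, since without rescue the method is useless. Then I'll passage at 1:20, always with an inhibited, unsupplemented flask to check the block. GC/MS of methyl esters at each passage should show how quickly unlabeled chains disappear, and I'll harvest only when they fall below what the NMR analysis can tolerate.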